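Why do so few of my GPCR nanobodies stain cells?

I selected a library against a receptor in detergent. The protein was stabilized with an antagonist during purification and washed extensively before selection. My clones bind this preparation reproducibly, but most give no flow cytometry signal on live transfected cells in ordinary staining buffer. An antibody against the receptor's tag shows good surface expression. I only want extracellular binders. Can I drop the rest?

Best answer: Restain them with ligands present first, above all your purification antagonist. A nanobody that reaches into the pocket can touch both receptor and drug, and may bind too weakly to detect without the drug. In plain buffer it looks just like an intracellular binder.

Extensive washing does not exclude this. Some drug may have survived into selection, or the empty receptor may take different shapes in detergent and membranes. Neither explanation is established, but you can test your clones directly.

1. Give every clone separate wells for vehicle, each ligand used in expression or purification, an agonist, and at least two other antagonists of different sizes and substituents. If space is tight, keep vehicle and the exact purification compound. An analog can fail over one functional group.
2. Preincubate cells with 10 µM ligand for 30 minutes at 4°C. Check that occupancy, L/(L + Kd), will remain near 99% at the diluted ligand concentration L. Use more of a weak ligand.
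3. Add an equal volume of nanobody to give 250 nM, and incubate for an hour.
4. Keep ligand saturating, usually at 5 µM, in the washes, secondary stain, and acquisition buffer.
5. Gate on the surface tag and compare with receptor-negative cells given the same ligand. Start by accepting fivefold over background in any condition.

Sort hits into ligand-independent, ligand-blocked, and ligand-dependent groups. Leave clones that never stain unassigned, and try them on permeabilized cells. Many could really be intracellular, especially if you never enriched for extracellular binding, and no ligand will rescue those on intact cells.

Confirm dependent hits by titration with and without drug, then pursue them as possible allosteric modulators. Test signaling with the partner ligand present, and measure radioligand dissociation too, since a signaling assay can miss a change in off-rate.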